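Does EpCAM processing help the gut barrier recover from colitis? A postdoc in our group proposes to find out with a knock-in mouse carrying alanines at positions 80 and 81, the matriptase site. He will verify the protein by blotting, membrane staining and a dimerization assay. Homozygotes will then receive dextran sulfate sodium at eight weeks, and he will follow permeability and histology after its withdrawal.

He should make R80Q or R80L and leave Arg81 alone. R80A/R81A homozygotes have a severely leaky gut and die at around two to three weeks, much like EpCAM knockouts, so they would never reach his experiment. His checks would give no warning, because the protein looks normal in amount and membrane localization, and its human counterpart dimerizes in transfected cells. Either single substitution avoids that early disease while removing most of the excess cleavage that follows loss of the matriptase inhibitor HAI-2.

He should validate the new line in this order:

1. Co-express the single mutant with matriptase and blot for cleavage beside wild type. Only if it remains readily cut should he try a conservative change at the neighbor, which would need validating afresh.
2. Compare the first homozygotes with wild-type littermates, EpCAM knockouts and intestine-specific matriptase knockouts. Follow survival, and examine histology and permeability at about three weeks.
3. Confirm that these measures distinguish the two knockouts, and place the allele against them. He should expect a milder leak matching the matriptase knockout, which is encouraging but does not prove a common mechanism.
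4. Measure cleavage in the intestine, including during colitis. Both single mutants look fully resistant in cells yet are still cut somewhat in HAI-2-deficient gut, so he cannot assume a complete block.

The colitis schedule also needs revising. Single mutants develop colonic damage and live only two to three months, so at eight weeks their own disease could be mistaken for poor recovery. He needs baseline permeability measurements, untreated mutants of the same age, and humane endpoints suited to an already fragile gut.

He should order R80Q, plan an earlier challenge, and drop any line that resembles the EpCAM knockout before breeding experimental cohorts.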